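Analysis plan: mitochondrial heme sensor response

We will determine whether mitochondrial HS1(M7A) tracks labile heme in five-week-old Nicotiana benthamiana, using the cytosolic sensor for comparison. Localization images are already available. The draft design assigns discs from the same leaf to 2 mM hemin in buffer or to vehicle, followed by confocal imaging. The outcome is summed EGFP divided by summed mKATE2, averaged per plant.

The hemin is applied externally without surfactant, so both sensors may stay flat, probably for lack of uptake. Validation will therefore rest on altering endogenous synthesis for 24 hours, using 5-aminolevulinic acid (0.5, 1 and 2 mM, in darkness) to increase heme and gabaculine (125, 250 and 500 µM) to decrease it. We will require treated-to-mock ratios below and above 1, respectively. Cytosol, mitochondria and plastids normally show these shifts, whereas nuclei barely do. Given conflicting experience across laboratories, we will retain hemin to check its effect locally.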